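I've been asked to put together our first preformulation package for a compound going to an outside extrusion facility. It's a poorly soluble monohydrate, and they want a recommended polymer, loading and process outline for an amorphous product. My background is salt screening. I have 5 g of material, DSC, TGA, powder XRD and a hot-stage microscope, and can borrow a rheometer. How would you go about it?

I'd screen three polymers for how much drug they dissolve at an extrudable temperature, with 20% in copovidone as the starting bet. HPMCAS is often better if the drug precipitates quickly from solution, and Soluplus if you need to run cooler.

Spend about 300 mg on the drug alone. Use TGA, DSC and the hot stage to find dehydration, melting and decomposition, then quench and reheat for Tg. Run XRD just after dehydration, because that form may be the one the polymer has to dissolve. A halo, or a DSC exotherm following the water loss, suggests it passes through a disordered state. Compare open and sealed pans too: if the hydrate melts well below the anhydrate, retaining water until after mixing may allow cooler processing.

Allow 1.5 g for blends at 10, 20, 30 and 40%, corrected for water. Grind them, look for melting point depression at 2 °C/min, and note where birefringence disappears on the hot stage. Melt-press promising blends for five minutes and check for a single Tg and no crystals. Arrange HPLC on these, since TGA misses degradation without weight loss.

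Use another gram to compare the best two against crystalline drug in non-sink dissolution at pH 6.5, and to store them for four weeks at 40 °C/75% RH, open and sealed. Recommend a loading about five percentage points below the highest that stays amorphous and releases well.

Put 1 g toward rheology, looking for roughly 1,000 to 10,000 Pa·s. Dry these samples first, as bubbles ruin the readings. Your window lies where viscosity is workable, crystals dissolve and impurities stay acceptable. If there is none, try 5 to 10% plasticizer or recommend spray drying.

For copovidone, a reasonable outline is a cooled feed throat, 150 to 170 °C, 100 to 200 rpm, two kneading sections and a late vent, followed by milling and packing with desiccant. Keep the remaining drug in reserve, and ask the facility's minimum batch size now, since even an 11 mm extruder needs around 50 to 100 g of blend.

If you saw disorder and need to run cooler, request a split-feed trial at about 10% drug: melt polymer and plasticizer upstream, cool into the dehydration range but below recrystallization, torque permitting, and feed the hydrate just before a strong kneading block. In a preblend, it can recrystallize before the polymer softens. This may not work for your compound, so check the strand by polarized microscopy.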